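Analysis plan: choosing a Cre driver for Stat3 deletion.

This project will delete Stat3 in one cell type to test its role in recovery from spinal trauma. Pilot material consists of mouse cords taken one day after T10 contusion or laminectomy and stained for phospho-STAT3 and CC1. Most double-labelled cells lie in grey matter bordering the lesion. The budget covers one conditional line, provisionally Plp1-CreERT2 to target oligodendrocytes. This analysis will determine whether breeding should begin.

Breeding should wait until the phospho-STAT3 cells have been identified independently of CC1. Within a day of contusion, nearby grey matter neurons can turn CC1-positive, although the marker behaves normally in sham grey matter and injured white matter. Taking the pilot at face value could therefore direct the deletion to the wrong lineage.

Reserve sections will be labelled for phospho-STAT3, CC1, SOX10 and NeuN. Grey and white matter will be scored separately at equivalent distances from the epicenter. Because support for this effect is limited and its magnitude unknown, cellular CC1/NeuN overlap will be measured in both surgical groups. Neuronal morphology will also be recorded, since damaged neurons may lose NeuN.

Grey matter oligodendrocytes must carry nuclear SOX10 as well as CC1. Phospho-STAT3 rates will be computed per mouse for each confirmed cell type.

Induction in confirmed oligodendrocytes will support Plp1-CreERT2, whereas induction confined to neurons will favour a neuronal driver. A white matter response could justify the oligodendrocyte line in its own right, but would leave the grey matter cells unassigned.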